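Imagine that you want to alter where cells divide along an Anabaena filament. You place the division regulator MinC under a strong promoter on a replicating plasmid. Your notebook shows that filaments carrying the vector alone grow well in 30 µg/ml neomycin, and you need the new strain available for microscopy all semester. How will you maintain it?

Titrate the antibiotic far downward, halving from 30 to about 1 µg/ml, and carry every flask through several subcultures. You may end up near a tenth of the familiar dose, probably because harder selection favors more plasmid and more harmful protein. Don't trust the first green flask, which can flatter the dose about fourfold. Spin a sample at each transfer, and read blue supernatant as lysis. Choose a dose where intact filaments keep growing and retain the plasmid. Those ratios are borrowed from another cyanobacterium, so let your own flasks decide.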